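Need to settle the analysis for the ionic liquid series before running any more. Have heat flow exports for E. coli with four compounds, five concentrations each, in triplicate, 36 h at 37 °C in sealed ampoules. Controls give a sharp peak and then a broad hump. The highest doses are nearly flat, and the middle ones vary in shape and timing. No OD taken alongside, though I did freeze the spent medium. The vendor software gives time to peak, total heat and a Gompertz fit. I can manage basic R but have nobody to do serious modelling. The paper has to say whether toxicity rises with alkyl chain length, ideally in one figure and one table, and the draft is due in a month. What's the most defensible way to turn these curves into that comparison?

I'd use cumulative heat up to one fixed early time, as a percentage of control, and fit an EC50 for each compound. That captures both delay and slowing, and works for flat or oddly shaped curves. Gompertz assumes a single phase, time to peak fails when peaks change or vanish, and 36 h totals let inhibited cultures catch up.

Set the cutoff from the controls alone, at the trough after the sharp peak. Subtract the baseline, integrate from the same post-equilibration start, and normalise to each run's controls. Fit log-logistic curves with drc in R, using molar concentrations and a lower limit of zero. Repeat with the cutoff 25% earlier and later to show whether the ranking holds.

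That cutoff leaves out the hump, which may have a different sensitivity. Overlay the doses as heat flow against cumulative heat, which removes delays and often lines up the phases. If the hump changes at doses that spare the first peak, report its height relative to control and whether it follows the same chain length order.

For the figure, show representative traces, the dose-response fits, and log EC50 against chain length. In the table, give EC50s with 95% intervals and ratios between neighbouring compounds, which EDcomp provides. Four compounds can support a trend, provided the head group and anion match, but hardly a predictive equation.

Call the endpoint inhibition of early metabolic heat production, which needs no OD, and leave the spent medium frozen. Run more only if a compound's doses don't bracket 50% or your triplicates came from one culture, in which case repeat on two more days.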